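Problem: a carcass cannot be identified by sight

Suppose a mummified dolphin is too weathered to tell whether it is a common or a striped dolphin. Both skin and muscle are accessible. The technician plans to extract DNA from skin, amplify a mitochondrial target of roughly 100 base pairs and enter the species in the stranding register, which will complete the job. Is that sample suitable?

Yes. Skin becomes a questionable choice when a mummified dolphin must supply long DNA, as for some sequencing libraries. Frozen muscle gives less fragmented DNA for that purpose, although results differ between labs and should be checked locally first. Here the only target is about 100 base pairs, which even badly fragmented DNA can span. Extra length would bring little benefit, while skin's higher yield and purity are useful. Store the skin in 96% ethanol, disrupt it, digest it overnight and run the identification PCR with the usual controls.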